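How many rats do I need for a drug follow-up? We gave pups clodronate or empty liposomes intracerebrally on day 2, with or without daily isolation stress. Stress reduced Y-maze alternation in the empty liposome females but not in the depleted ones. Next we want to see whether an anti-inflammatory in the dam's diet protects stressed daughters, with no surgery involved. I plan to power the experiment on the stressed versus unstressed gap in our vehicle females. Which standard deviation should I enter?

Measure the stress gap in uninjected females before choosing a sample size. That matters far more than the choice of standard deviation.

Your present gap comes from pups that also had anesthesia, a brain injection and liposomes, which newborn microglia engulf. Stress might impair alternation only with that extra challenge, and clodronate would rescue it either way. Your diet experiment could then have nothing to prevent. Even halving the gap roughly quadruples the animals needed.

Run stressed and unstressed females with no injection, saline, empty liposomes or clodronate, keeping your testing age. Take stressed minus unstressed within each treatment, and put confidence intervals on the differences between gaps. Saline against no injection reveals the procedure's contribution, and empty liposomes against saline reveals the vehicle's. Matching control gaps that narrow with clodronate would support targeting microglia. Then power on the share of the uninjected gap you expect the drug to reverse, using those animals' variability.

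This dependence is still only a hypothesis. If you already have a solid deficit in uninjected females of that age, worry less and use that estimate.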